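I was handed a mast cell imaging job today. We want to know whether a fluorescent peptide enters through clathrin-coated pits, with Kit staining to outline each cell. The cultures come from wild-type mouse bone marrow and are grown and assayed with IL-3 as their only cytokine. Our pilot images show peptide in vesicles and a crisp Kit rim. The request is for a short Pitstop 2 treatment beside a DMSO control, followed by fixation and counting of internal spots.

The usual approach is Pitstop 2 alone, and its flaw is that it can deplete a receptor I expect to remain on the surface. Constitutively active Kit keeps being internalised, and with clathrin blocked it appears to take a filipin-sensitive route to degradation within about three hours. With such a mutant, I would combine 50 µM Pitstop 2 with 1 µg/mL filipin. I would also check surface staining and the mature band myself, since labs report mixed results.

These cells, however, have wild-type Kit, and their only cytokine is IL-3. Without stem cell factor, that receptor already stays at the plasma membrane, which fits the crisp rim. There is no stream of activated Kit to divert. Filipin would disturb cholesterol for no benefit and make it harder to say which route the peptide uses.

I will go ahead with Pitstop 2 against DMSO, including labelled transferrin as the routine control for inhibition. Then I will fix the cells, outline them by Kit and count the peptide spots inside.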